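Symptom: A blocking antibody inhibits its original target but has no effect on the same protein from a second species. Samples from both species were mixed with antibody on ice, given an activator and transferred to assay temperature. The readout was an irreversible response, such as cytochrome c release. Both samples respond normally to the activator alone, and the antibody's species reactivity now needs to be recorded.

The usual response is to trust the positive control and record "does not cross-react," but that control validates the conditions only for the original species. A slower-binding ortholog may be largely unoccupied when it leaves the ice. Activation then outruns binding and can destroy a conformational epitope.

Remedy: Let the antibody bind at assay temperature before adding activator. For membrane fractions, start with 0.1 mg/mL for 30 minutes at 30 °C. Test both species this way and on ice. Because heat can activate some targets, include equally warmed samples lacking activator, with and without antibody. Check each pre-incubation by native gel shift, where better binding should accompany better inhibition. For a partial block, add time until binding plateaus and then raise the concentration, since waiting cannot improve equilibrium occupancy.

Record the result with its pre-incubation temperature, and mark any negative obtained only on ice as inconclusive.

Limits: This advice rests on a single antibody, so confirm it with your own. Warming cannot supply a missing epitope, and it is unsuitable for samples that deteriorate when warm.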